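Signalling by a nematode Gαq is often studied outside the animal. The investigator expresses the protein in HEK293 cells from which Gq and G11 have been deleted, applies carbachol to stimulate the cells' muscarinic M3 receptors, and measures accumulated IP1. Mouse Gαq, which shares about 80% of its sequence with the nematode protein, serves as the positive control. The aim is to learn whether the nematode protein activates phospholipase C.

Cotransfect both the chaperone RIC-8A and additional M3 from the outset. Endogenous M3 suffices for mouse Gαq, but a nematode Gαq can be silent and remain so with either addition alone. Poor folding and weak coupling may each hide the signal, although this explanation is unproven. Trying remedies singly could therefore lead you to discard two that are jointly necessary. Evidence is narrow and results differ between laboratories, so compare neither addition, each alone and both, with matched controls lacking Gαq. Require a dose-dependent response above control in three independent transfections.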